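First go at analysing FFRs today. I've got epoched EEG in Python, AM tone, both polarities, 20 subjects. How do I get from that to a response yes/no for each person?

Average each person's epochs, take an FFT, and test whether power at the modulation frequency exceeds that in nearby bins.

1. Choose one channel in advance, usually Cz against the mastoids or nape. For modulation rates around 100 to 300 Hz, filter at about 70 to 1,500 Hz, staying below half the sampling rate. Lower the high-pass for slower rates.
2. Reject epochs exceeding about ±35 µV and keep equal numbers of each polarity, ideally 1,000 or more each.
3. Average each polarity separately, then calculate `env = (pos + neg) / 2`. This is the envelope response, your main measure.
4. Keep the steady portion, from about 20 ms after onset to tone offset. Trim it to a whole number of modulation cycles so the response lands on one bin.
5. Calculate `P = np.abs(np.fft.rfft(env))**2` and get frequencies from `np.fft.rfftfreq(len(env), 1/fs)`. Don't zero-pad, because the test needs independent bins.
6. Divide power at the modulation frequency by the mean of K neighbouring bins, say five on each side, skipping mains harmonics.
7. Calculate `p = scipy.stats.f.sf(ratio, 2, 2*K)` and call p < 0.05 a response. With ten noise bins, that needs a ratio above about 3.5.

If your epochs are shorter than about 200 ms, those bins span too wide a range to estimate noise well. Instead, take each trial's complex FFT value at the target frequency and test the real and imaginary parts against zero with Hotelling's T².

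For fine structure, use `(pos - neg) / 2` and test the carrier and both sidebands (carrier ± modulation frequency), skipping any on a mains harmonic. Count a response if any passes at 0.05 divided by the number tested, since an occasional listener shows one only at a sideband. This is mainly useful for carriers below about 1,000 Hz and needs a tube-clamped control to exclude stimulus artefact.

Plot all 20 spectra, and try the test at unrelated frequencies, where about 5% should pass. Save amplitude, noise and sweep count beside each call, since a noisy "no" is only inconclusive.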